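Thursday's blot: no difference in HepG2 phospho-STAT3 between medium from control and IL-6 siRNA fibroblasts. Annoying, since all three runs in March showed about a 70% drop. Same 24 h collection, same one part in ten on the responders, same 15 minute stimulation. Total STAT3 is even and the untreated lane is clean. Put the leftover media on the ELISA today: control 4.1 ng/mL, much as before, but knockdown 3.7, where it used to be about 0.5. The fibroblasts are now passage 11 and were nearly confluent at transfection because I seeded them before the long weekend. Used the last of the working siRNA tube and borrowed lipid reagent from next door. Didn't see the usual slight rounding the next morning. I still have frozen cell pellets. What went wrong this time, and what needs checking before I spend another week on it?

The knockdown failed. At 3.7 versus 4.1 ng/mL, the HepG2s saw essentially the same IL-6, so the blot is fine.

Poor delivery is my best bet, given the missing rounding, with confluence the first suspect and the borrowed lipid second. Degraded siRNA or ageing fibroblasts are less likely.

I'll run IL6 qPCR on the pellets, expecting little drop, though that won't identify the culprit. For that, I'll do a 24-well pilot at 30–50% confluence, crossing old and fresh siRNA with borrowed and our usual lipid, each with a non-targeting control, and read by ELISA. If everything works, it was density. If nothing does, I'll switch to earlier-passage fibroblasts, so I should thaw those now.

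No more blots until the medium shows at least 80% knockdown.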